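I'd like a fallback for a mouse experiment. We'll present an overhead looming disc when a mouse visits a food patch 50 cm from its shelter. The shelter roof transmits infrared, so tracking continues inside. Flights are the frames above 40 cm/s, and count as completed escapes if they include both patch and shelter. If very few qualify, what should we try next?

The usual suspect would be losing the mouse under the roof, but your camera sees through it. Consider instead that completion is being judged from only the most vigorous stretch of an action. A detector of that kind switches on late and off early, because getting going and stopping both take time.

Your mouse could leave the patch before reaching 40 cm/s, or brake short of the doorway. Either would turn a successful escape into an apparent failure, and make the disc seem ineffective. I can't say how common that will be in your arena, but your recordings can settle it.

Before changing the stimulus, treat each flight as possibly the fast core of a longer run, and score it again with the preceding and following second included. Require the patch first and the shelter afterwards. Set the final margin from the video and from when speed settles to baseline, try half and double that value, and report the escape counts with and without the extension.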